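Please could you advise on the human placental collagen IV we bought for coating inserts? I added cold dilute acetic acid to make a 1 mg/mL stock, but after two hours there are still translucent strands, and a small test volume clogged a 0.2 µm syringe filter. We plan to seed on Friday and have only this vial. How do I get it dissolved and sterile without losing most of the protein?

Give it longer, and don't filter the concentrated stock. Translucent strands after two hours are normal, and collagen IV at 1 mg/mL can clog a 0.2 µm filter even when it looks dissolved. Your vial is very probably fine.

1. Leave it overnight at 4°C with gentle rocking. Avoid vortexing or sonicating, which can damage the protein.
2. If strands remain, check that the pH is about 3 by spotting a drop on paper. Dilute to 0.5 mg/mL with sterile 0.25% acetic acid and mix for several more hours. For stubborn strands, 15 to 30 minutes at 37°C usually helps. Keep PBS and medium out of the stock, since neutralising it encourages aggregation.
3. Dilute what you need to about 60 µg/mL in sterile water or dilute acetic acid. Slight haze is fine for coating. If you spin out any remaining lumps, keep the pellet and give it fresh acid.
4. By Thursday, coat at about 10 µg/cm², which is roughly 55 µL for a 6.5 mm insert or 190 µL for a 12 mm insert. Let them dry overnight in the hood.
5. Expose the uncovered inserts to the hood's UV for about 30 minutes. This loses no protein and is usually adequate for culture, although it does not guarantee sterility.
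6. On Friday, rinse two or three times with PBS and once with medium before seeding, so that no acid remains.

If you need a filtered solution, filter only the fully dissolved 60 µg/mL dilution through a low-binding PES or PVDF membrane. Try 1 mL first and stop if resistance builds. Alternatively, layer the stock over a tenth of its volume of chloroform in glass, leave it unshaken overnight at 4°C, and recover the upper layer aseptically.

Coat a spare insert early and incubate it in antibiotic-free medium to catch obvious contamination. If the stock still isn't usable by Thursday, collagen I supports attachment of many epithelial cells and could save Friday's seeding.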